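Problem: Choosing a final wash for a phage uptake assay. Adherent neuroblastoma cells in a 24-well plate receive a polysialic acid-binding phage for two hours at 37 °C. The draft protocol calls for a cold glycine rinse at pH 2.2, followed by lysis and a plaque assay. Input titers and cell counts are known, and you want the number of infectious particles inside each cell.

Remedy: Replace the glycine with soluble receptor. Acid can injure these cells while leaving phage attached, and proteases inactivate this phage only partly. Every infectious particle left outside is then scored as uptake. Free polysialic acid occupies the phage's binding sites so that it rinses off.

Wash twice with medium. Give three five-minute incubations in fresh medium containing 1 mg/mL polysialic acid at 37 °C in 5% CO₂, then five PBS washes. Trypsinize briefly, pellet at 400 × g for four minutes and wash twice more. Lyse for one hour at room temperature in 0.5 mL of 2% sodium deoxycholate, 10 mM Tris-HCl and 2 mM EDTA, pH 8.0, having confirmed that your phage tolerates this buffer.

Always carry matched cells through without lysis. Subtract their plaque-forming units (PFU) from the lysed PFU, then divide by cell number. If the unlysed count is more than a small fraction of the lysed count, repeat with more competitor or extra rounds.

The evidence against acid is qualitative, so inspect your cells and check that wells loaded at 4 °C strip to background.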